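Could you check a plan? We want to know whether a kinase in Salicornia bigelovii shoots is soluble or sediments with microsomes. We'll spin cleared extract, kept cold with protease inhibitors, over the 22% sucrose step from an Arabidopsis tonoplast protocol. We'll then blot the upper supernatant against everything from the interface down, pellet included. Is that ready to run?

Degradation is the usual fear, but cold and inhibitors address that. More interesting is your use of another plant's density step. An inherited boundary misleads when the new material falls on its other side and the answer depends on that side.

The first condition holds. Tonoplast from these shoots bands at an estimated 26–31% sucrose, so most will pass through 22%. Anyone isolating it should locate its markers on a continuous gradient and bracket that density.

You, however, are pooling interface, cushion and pellet. A vesicle enters the same sample whether it floats or sinks, so its density cannot change your answer. Run it as written, loading equal proportions of the two samples.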